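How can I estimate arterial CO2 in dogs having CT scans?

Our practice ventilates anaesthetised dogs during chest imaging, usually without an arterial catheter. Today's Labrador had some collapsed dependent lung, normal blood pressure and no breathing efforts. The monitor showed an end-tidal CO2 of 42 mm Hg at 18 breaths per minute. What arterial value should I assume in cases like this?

It is probably above 42, by an amount that ordinary breaths cannot reveal. That gap is not fixed dilution, because time for mixing and emptying can close it. If the dog is stable, passive and can tolerate a pause, hold end-inspiration for 10 seconds, allow a 4-second expiration, and read the end of that first plateau. Then resume normal ventilation. In adult humans, this averages 1–2 mm Hg above arterial, with a standard deviation around 3. Even the human evidence is thin, so check against pre-hold arterial samples before trusting it in dogs.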